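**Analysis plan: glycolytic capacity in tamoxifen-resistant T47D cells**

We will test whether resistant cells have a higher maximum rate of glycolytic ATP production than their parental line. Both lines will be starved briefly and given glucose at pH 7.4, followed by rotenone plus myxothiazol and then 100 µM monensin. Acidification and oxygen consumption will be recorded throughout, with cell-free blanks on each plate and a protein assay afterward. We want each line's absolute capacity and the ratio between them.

The endpoint is read after respiratory inhibition and monensin, when even cells without sugar can keep acidifying their medium. Counting all of that acid as glycolysis could overstate capacity by roughly a sixth and distort the ratio between lines. The source is unidentified, and the size is known only for one cell line and protocol, so we will measure it in both of ours.

1. Every plate will carry glutamine-only and pyruvate-only wells of each line, matched to the glucose wells in starvation, injections and timing. This is the essential addition. Blanks contain no cells, and earlier readings cannot substitute because glutamine wells may read zero until the drugs arrive.

2. We will subtract the blanks and divide acidification (mpH/min) by the buffering power of the relevant medium (mpH/pmol H⁺).

3. We will remove respiratory acid, using 0.95 times mitochondrial oxygen consumption for glucose. With complete inhibition this term vanishes, leaving any sugar-free signal intact.

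4. We will assign one ATP per proton and divide by protein to obtain G for glucose and B for each sugar-free condition. This conversion assumes negligible growth and is fully validated only for glucose.

5. We will tabulate G, B and B/G by line. B will be called apparent capacity and will not be interpreted as glycolysis fueled by glutamine or pyruvate.

6. Within each independent experiment, we will calculate the resistant-to-parental ratio from G and again from G − B. The latter is a sensitivity estimate, as it assumes an unchanged background in glucose. Any total capacity or flexibility index will also be calculated both ways. Rates taken before the drugs will be left alone.

7. Because we want absolute values, we will compare lactate release and proton production over one shared interval in glucose and glutamine wells. Pyruvate is unsuitable because it can become lactate without net acidification. Excess acid close to B in glucose wells will favor subtraction, and matching rates will count against it.

We will conclude that resistant cells have greater capacity only if both calculations show it.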